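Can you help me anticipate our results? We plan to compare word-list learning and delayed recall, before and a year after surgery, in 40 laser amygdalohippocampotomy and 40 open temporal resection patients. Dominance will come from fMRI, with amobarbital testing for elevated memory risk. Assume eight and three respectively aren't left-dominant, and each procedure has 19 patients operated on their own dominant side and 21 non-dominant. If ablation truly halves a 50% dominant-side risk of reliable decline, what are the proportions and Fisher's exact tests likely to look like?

I start with the dominant-side groups, where risks of 50% and 25% predict about 9.5 and 4.75 decliners out of 19.

The usual link between surgical side and verbal memory comes mostly from left-dominant patients, and relies on verbal memory following language. Could the extra atypical patients flatter ablation? You classify by each person's own dominance, which handles much of that, although bilateral cases fit less neatly. If they are evenly distributed, the dominant laser group has only two or three extra atypical patients. Even complete protection would remove roughly one decliner, well short of the expected gap of five.

Small counts matter more, because each patient shifts a proportion by five points.

I would expect about 9 or 10 of 19 (47–53%) to decline after open resection and about 5 of 19 (26%) after ablation, giving two-sided Fisher's p values of roughly 0.2 to 0.3. Significance needs something like 10 versus 3, and power is only roughly 25% per measure. Non-dominant groups should show fewer declines, perhaps two to four of 21 each, with no clear difference. So I anticipate proportions favouring ablation but probably nonsignificant tests, despite a real benefit.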